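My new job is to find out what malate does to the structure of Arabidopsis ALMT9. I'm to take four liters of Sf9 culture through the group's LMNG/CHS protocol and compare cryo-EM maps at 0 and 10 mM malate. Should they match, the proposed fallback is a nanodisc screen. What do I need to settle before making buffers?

First, what else in the tube could bind where malate does? CHS is cholesteryl hemisuccinate, and in detergent its succinate sits in ALMT9's entry and exit malate sites even at 10 mM malate. This protocol would hand me the same lipid-plugged classes twice, and I could lose months blaming the lack of a bilayer. Whether CHS actually holds the lipid in is unresolved, but I want it out of those sites regardless.

So it has to go from the very first extraction. I'll use 2% dodecyl maltoside, switch to 0.005% LMNG, and split the prep between the two malate conditions.

I'll need plenty of particles, because under a third will be unplugged in malate. Backbone shape won't reliably pick them out. I'll symmetry-expand, run repeated classifications without alignment, and watch the pore and side fenestrations for the narrow and wide unplugged classes. Both datasets get equal effort before I say malate is responsible for anything.

Nanodiscs can wait. I'm making CHS-free buffers tomorrow.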